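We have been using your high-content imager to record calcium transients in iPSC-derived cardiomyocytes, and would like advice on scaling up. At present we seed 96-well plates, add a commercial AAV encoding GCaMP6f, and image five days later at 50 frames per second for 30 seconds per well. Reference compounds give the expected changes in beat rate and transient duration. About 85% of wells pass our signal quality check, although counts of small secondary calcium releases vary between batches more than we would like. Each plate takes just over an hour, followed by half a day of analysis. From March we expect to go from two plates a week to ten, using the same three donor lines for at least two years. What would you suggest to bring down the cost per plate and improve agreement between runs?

At ten plates a week for two years, I would replace the AAV with stable GCaMP6f versions of your three lines. A CAG-driven knock-in at AAVS1 removes both the recurring virus cost and transduction variability. Allow roughly four to six months, including checks of karyotype, expression after differentiation and reference compound responses in two clones per donor. Compare quotes with your virus spend over about 1,000 plates, and bridge the gap with one bulk AAV lot titrated to the lowest effective dose. Judge both dose and clones on detection of small secondary releases in positive control wells, since weak expression may hide these while full beats still look fine. If editing is impractical, a dye such as Cal-520 is usually cheaper than virus, though it is less suited to repeated recordings and needs revalidation.

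Small secondary releases are sensitive to both cell state and detection noise. To tell which is varying, plot existing counts against each well's signal to noise ratio. A strong relationship suggests expression or thresholds, while batch differences at matched signal quality suggest biology. Freeze large, qualified cardiomyocyte batches, and fix the seeding density, age at recording and time since feeding. Hold plates at 37°C with CO2 control, allowing 15 to 20 minutes to equilibrate. These events also depend on beat rate, so pace if you can, or include rate in the analysis.

Put vehicle and a positive control, such as E-4031 or dofetilide, on every plate, spread across the reading order to reveal drift over the hour. Report the fraction of beats with secondary releases against those controls, and balance donors across days.

Analysis will be your bottleneck, growing to five days a week against about eleven hours of imaging. Before March, automate trace extraction, quality checks and event detection, validate against a few manually scored plates, then lock the settings and review only flagged wells. Keep 50 frames per second and the full 30 seconds, since shorter recordings make rare event counts noisier. Once that is stable, 384-well plates are worth piloting if cells dominate your remaining costs.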